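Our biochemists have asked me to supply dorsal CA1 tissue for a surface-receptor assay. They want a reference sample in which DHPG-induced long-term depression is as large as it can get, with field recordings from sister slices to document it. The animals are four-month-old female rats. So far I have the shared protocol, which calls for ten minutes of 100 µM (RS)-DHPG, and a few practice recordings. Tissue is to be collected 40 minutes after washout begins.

If I follow that protocol, I will probably hand over tissue with about half the depression they expect. It is fine for dependable, submaximal LTD, but the dorsal EC50 is around 120 µM. My working choice should be 1 mM, with 3 mM to see whether anything more can be gained. That guidance has a narrow basis in younger males, so I need to calibrate it in these females.

1. I will sort out the drug supply. Each 20 ml needs about 3.7 mg at 1 mM, or 11 mg at 3 mM. Our 10 mM stock in water would make up a tenth of the bath even at 1 mM, so I will weigh powder straight into saline on the day and check the pH.

2. I will take only the first four or so complete slices from the dorsal end, always cut alike. Drifting ventrally would change both the sensitivity and the ceiling.

3. I will allocate each slice to a single ten-minute treatment with vehicle or 10, 30, 100, 300, 1,000 or 3,000 µM.

4. I will run stimuli from one to ten times threshold at baseline and at the collection time. Regressing field EPSP slope on volley amplitude controls for recruitment, and LTD (%) is 100 × (1 − final gradient / baseline gradient).

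5. I will fit LTD = maximum × C^h / (EC50^h + C^h) against concentration C, letting h float. Should they add another group, I will compare maxima and EC50 values in separate extra sum-of-squares F tests.

6. I will check that the volleys are unchanged and that mGlu1 plus mGlu5 antagonists prevent the depression, since an off-target effect at millimolar levels would spoil their reference.

If 1 and 3 mM give similar LTD and the plateau is tightly fitted, I will prepare their batch at 1 mM. Otherwise I cannot yet label it maximal. I should also warn them that surface-receptor loss may saturate at a different concentration and needs its own curve.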